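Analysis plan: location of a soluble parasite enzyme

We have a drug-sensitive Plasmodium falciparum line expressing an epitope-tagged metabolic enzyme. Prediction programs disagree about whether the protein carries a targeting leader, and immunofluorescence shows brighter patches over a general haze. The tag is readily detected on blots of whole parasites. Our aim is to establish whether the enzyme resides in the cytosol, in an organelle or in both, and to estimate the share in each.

We will release the cytosol and measure what stays behind. KAE609 inhibits PfATP4, causing cholesterol to accumulate in the parasite plasma membrane, which saponin can then open.

The primary condition is fixed in advance at 1 µM. A dose scaled from the growth EC50, such as 10 nM, says nothing about protein release. Aldolase loss cannot set the dose either, because another cytosolic enzyme can partly remain at 100 nM when aldolase has gone, then leave entirely at 1 µM. We would wrongly score that remainder as organellar. Mitochondrial and apicoplast signals can persist at the higher dose.

1. We will use synchronized trophozoites, about 30–34 h post-invasion, in normal-sodium medium, since rings and low-sodium-adapted parasites may stay sealed.
2. The saponin lot must release aldolase from drug-treated parasites but not vehicle controls.
3. Matched aliquots of about ten million infected cells will receive vehicle, 100 nM or 1 µM KAE609 for 2 h.
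4. We will add saponin to 0.05% with the drug still present, wash twice in PBS and dissolve the pellets in 2% SDS.
5. Equal parasite equivalents will be blotted for the tag, aldolase and the membrane protein EXP2. Soluble luminal markers will test organelle integrity.
6. Retention will be calculated as treated tag/EXP2 divided by vehicle tag/EXP2.

Complete loss will support a cytosolic location, while retention at 1 µM will suggest an organellar or membrane-associated pool. If retention is still declining, we will add doses to seek a plateau before reporting a percentage. Residual aldolase will prompt checks of stage and saponin before any dose increase, and will not serve as a correction factor.

The dose guidance rests on isoforms of one enzyme, so we will also require complete release of a cytosolic version of our target. Naming the organelle will require imaging with markers.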